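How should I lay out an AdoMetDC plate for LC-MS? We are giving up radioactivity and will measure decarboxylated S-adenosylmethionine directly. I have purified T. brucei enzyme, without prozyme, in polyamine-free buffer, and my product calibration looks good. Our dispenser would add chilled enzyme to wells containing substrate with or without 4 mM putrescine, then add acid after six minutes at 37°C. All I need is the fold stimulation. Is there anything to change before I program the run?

Reverse the order of addition and put a two-hour pause in the program. Putrescine seems to switch this enzyme on slowly, even at 4 mM. Your current schedule would probably collect product from mostly unactivated protein, giving a ratio that is reproducible but too low. Changing the detector does nothing to prevent that.

Dispense enzyme into wells containing putrescine or buffer alone, seal the plate tightly, and leave it at 37°C for two hours. The control wells get the same warming, which reportedly does not alter their activity. Then dispense a small volume of prewarmed substrate, keeping the treated wells at 4 mM putrescine. Quench while product formation is linear, subtract the matching enzyme-free blanks, and divide the treated rate by the control rate.

Two hours is a working figure with limited support, so use your first plate to try pauses of 0, 30, 60, 120 and 180 minutes. The treated rate should level off while the control stays flat. If the control drops, shorten the pause, because that loss would exaggerate the stimulation.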